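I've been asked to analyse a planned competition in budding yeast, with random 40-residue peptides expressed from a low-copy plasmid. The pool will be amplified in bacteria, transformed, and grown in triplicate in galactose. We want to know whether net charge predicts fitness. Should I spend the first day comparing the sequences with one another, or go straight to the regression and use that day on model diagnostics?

The regression assumes that each row is a separate draw, yet these rows will have been through rounds of replication. Anything replicated imperfectly can leave a crowd of near copies, and a fit treats their agreement as fresh evidence.

In bacterial peptide libraries, a single family can account for a fifth of the sequences. I don't know that this yeast pool will be like that, but it passes through bacteria too. Variants already in the stock could pass the read filter and reach all three cultures. If one positively charged founder did well for some unrelated reason, its descendants would tilt the slope upward and shrink the error bars. I'd be reporting one peptide's quirk as an effect of charge.

So the comparison comes first. I'll plot pairwise Hamming distances, counting flank mutations too. Strangers should differ at about 38 positions, so pairs only one or two apart would reveal kinship. Then I'll try single-linkage clustering at successive cutoffs and take one where membership holds steady. If there are only singletons, I can regress on sequences. If there are families, I'll include family as a random effect, and confirm the slope using only the most precisely measured member of each.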